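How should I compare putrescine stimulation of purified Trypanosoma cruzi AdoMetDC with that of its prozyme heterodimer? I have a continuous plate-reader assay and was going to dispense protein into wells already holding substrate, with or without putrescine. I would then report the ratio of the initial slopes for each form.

Those first slopes could understate stimulation. The T. brucei enzyme reportedly becomes fully active with putrescine after warm preincubation, with basal activity unaffected, although its wild-type heterodimer barely responds even then. That makes timing worth testing in T. cruzi.

Give each form either a brief warm-up or 2 h at 37°C, each with and without 4 mM putrescine. Then start short assays with substrate well below Km. Shorten the incubation if basal activity decays. If waiting raises the putrescine rate, preincubate both arms routinely. Otherwise, use the brief warm-up.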